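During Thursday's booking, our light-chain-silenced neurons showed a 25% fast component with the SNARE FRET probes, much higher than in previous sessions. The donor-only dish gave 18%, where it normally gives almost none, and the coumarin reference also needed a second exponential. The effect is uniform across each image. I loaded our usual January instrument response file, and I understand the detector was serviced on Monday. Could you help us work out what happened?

The January instrument response file is almost certainly the cause. Servicing can change the detector's timing or response shape, and the fit absorbs that mismatch as a false fast component, even in coumarin.

Record a new response at Thursday's settings, using second harmonic light from urea crystals for two-photon excitation, or dilute Ludox for one-photon. Refit Thursday's files, checking the shift parameter. If coumarin becomes single exponential and donor only returns near zero, your data are recoverable. Don't simply subtract the 18%.

If the component persists, check for laser light leaking through a disturbed filter using a blank dish, and ask the engineer whether discriminator settings changed. Meanwhile, fitting only the tail allows a rough comparison. Recheck anything else acquired since Monday, too.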